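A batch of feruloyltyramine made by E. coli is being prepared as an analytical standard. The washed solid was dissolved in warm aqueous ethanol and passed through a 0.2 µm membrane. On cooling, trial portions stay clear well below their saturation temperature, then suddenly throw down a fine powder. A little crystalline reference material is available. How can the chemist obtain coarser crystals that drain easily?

The membrane step leaves a cell-free solution, so this is ordinary recrystallization. Seeding can worsen filtration when this compound precipitates in live culture, but no culture remains here.

The powder arises because nucleation accelerates steeply with supersaturation. Delayed nucleation therefore divides the available mass among many particles. If seeds alone grow, their number stays fixed, and mass scales with length cubed, giving final size = seed size × (final crystal mass / seed mass)^(1/3).

Seed as usual, then. Add about 1% just below the saturation temperature and cool slowly, for crystals ideally four to five times larger.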